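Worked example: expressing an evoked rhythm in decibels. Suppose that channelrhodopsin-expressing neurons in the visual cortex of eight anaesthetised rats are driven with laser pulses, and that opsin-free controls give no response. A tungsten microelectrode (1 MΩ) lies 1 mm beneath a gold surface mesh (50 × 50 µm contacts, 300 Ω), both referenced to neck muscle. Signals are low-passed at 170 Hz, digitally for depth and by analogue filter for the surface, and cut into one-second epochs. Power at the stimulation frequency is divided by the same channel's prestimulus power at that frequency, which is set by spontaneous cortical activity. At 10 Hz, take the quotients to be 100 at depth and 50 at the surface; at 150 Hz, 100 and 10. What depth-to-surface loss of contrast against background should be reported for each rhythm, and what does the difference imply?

These quotients are power ratios, so each converts to decibels as 10 log₁₀(quotient).

At 10 Hz, the contrast is 10 log₁₀(100) = 20 dB at depth and 10 log₁₀(50) ≈ 17 dB at the surface. At 150 Hz, it is 20 dB at depth and 10 log₁₀(10) = 10 dB at the surface.

Before subtracting, consider whether the two recording chains can be compared. The electrodes have very different impedances, and 150 Hz is close enough to the cutoff for the digital and analogue filters to attenuate it differently. However, each quotient compares a channel with itself at one frequency. If the surface chain passed only half the power at 150 Hz, it would halve both the stimulated and the prestimulus power, and the quotient would still be 10. This cancellation would fail if the baseline were dominated by instrument noise added after the attenuation, but here the baseline is cortical activity, which passes through the same electrode and filter as the response. The hardware's frequency response therefore drops out. The silent opsin-free controls also exclude a light artefact as the source of the peaks.

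The losses can thus be taken directly: 20 − 17 = 3 dB at 10 Hz, and 20 − 10 = 10 dB at 150 Hz. They describe how well each rhythm stands out from the spontaneous background at each site.

Report a depth-to-surface contrast loss of 3 dB (twofold) at 10 Hz and 10 dB (tenfold) at 150 Hz. The two rhythms are equally prominent at depth, but the faster one loses 7 dB more, so it stands out five times less well against background at the cortical surface.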